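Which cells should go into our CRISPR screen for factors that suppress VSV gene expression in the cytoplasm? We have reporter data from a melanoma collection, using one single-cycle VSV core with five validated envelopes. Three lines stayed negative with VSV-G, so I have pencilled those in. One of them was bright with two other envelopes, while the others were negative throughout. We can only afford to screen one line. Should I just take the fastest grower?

**Accepted answer:** First cross off the line that was bright with other envelopes. It expresses the identical core perfectly well once inside, so its VSV-G failure points to entry, and you would be screening the wrong step. Keep it in your entry dataset, without dividing by its VSV-G value.

The other two are unresolved. Reread them at 72 hours and try additional unrelated envelopes. Any reproducible signal above background shows that the core works. Continued failure makes a cytoplasmic block more plausible, but demonstrate entry with an independent assay before paying for the screen.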